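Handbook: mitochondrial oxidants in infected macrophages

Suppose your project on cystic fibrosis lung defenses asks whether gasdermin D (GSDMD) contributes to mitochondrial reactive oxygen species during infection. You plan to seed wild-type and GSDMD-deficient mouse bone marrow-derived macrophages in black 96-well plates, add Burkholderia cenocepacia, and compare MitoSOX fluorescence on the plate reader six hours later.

A quick comparison would give similar readings and tempt you to dismiss GSDMD. However, wild-type cells lyse more than knockouts, and they read higher once glycine suppresses that lysis.

1. Plate each genotype infected and uninfected, with and without glycine, so that every comparison has its control.
2. Add 5 mM glycine one hour before infection, and keep it present to limit rupture throughout.
3. Infect at ten bacteria per cell. At six hours, assay supernatant lactate dehydrogenase (LDH) to confirm that glycine equalizes lysis. Percent release is 100 × (sample − uninfected)/(fully lysed − uninfected).
4. Load 2 µM MitoSOX in imaging solution for 30 minutes at 37°C in 5% CO₂. Wash with PBS to remove free dye, and read in imaging solution at 510/580 nm.
5. Express signals relative to untreated cells. Use two-way ANOVA, with Holm's adjustment to account for multiple comparisons.
6. Report both conditions, since protected cells may behave differently from unprotected ones. Describe a lower knockout signal as a GSDMD-dependent difference under glycine.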